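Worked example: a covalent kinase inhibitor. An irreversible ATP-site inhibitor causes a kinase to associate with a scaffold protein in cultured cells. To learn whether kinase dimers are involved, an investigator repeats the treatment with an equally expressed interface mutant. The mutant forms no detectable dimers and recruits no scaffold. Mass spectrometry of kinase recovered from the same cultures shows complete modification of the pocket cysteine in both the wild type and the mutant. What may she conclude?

Complete modification of the pocket cysteine means that both proteins were saturated with drug in the cells being assayed. Interface mutants mislead when the substitution also weakens inhibitor binding, so that a response disappears for lack of occupancy. Ordinarily that possibility calls for measuring each compound's affinity for the mutant. Here every pocket is filled, and an affinity measurement would not alter the interpretation. The investigator should make the usual direct comparison. With drug bound, dimers absent and recruitment lost, her result supports a requirement for dimerization.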